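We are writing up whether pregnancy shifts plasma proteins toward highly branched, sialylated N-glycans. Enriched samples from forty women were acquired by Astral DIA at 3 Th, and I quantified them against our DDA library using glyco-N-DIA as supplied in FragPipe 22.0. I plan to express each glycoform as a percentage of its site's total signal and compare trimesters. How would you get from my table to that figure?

Percentages calculated now could misstate the shift, because each site's total may be missing glycoforms. Your workflow leaves glycans without UniMod identifiers out of the library, potentially approaching half of all identifications. Acquiring more DDA or widening the glycan search leaves that rule in force.

First, calculate retention as unique peptide-glycan pairs in the library divided by those accepted in the DDA search. Do this overall and per composition, watching the branched, sialylated ones.

Next, establish what each site carries by submitting the DIA spectra directly to Byonic. Select MS1-based precursor calculation, two precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate. DIA-Umpire tends to recover only around a quarter as much, and passing DIA to MSFragger as DDA is nearly fruitless.

If compositions were lost, try extending the builder's UniMod table or choosing a builder that accepts arbitrary masses. Both repairs are unproven, as is quantifying the Byonic hits from MS1, so recalculate retention and confirm that restored glycans receive intensities. Failing that, report coverage from Byonic and label your trimester percentages as describing a subset.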